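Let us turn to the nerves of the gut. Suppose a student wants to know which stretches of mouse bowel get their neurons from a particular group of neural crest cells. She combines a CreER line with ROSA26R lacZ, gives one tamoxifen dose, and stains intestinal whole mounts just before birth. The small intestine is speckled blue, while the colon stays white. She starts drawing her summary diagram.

She cannot exclude the colon yet. First she should ask whether Cre acted early and efficiently enough, because ROSA26R, properly driven, labels most neurons in adult forebrain. Reports conflict, however. For unknown reasons, some Fgf8-CreER and Fgf17-CreER forebrain neurons appear to escape it, even in late embryos. That evidence is only qualitative, and gut needs its own test. In her place, you would cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but no progenitors, and compare identically treated, age-matched segments. Colonic label unique to that cross indicates a false negative.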